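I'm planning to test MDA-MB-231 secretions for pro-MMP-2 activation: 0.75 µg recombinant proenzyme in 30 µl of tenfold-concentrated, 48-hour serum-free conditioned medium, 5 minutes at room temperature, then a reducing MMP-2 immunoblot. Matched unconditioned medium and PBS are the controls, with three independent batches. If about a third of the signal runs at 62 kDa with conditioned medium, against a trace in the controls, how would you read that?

The blot reports MMP-2 epitopes at a given size, so I first ask what could put a third of them at 62 kDa if the medium did nothing to the added proenzyme. The obvious candidate is the cells' own MMP-2, which neither control contains. But a third of 0.75 µg is about 250 ng, and 30 µl of concentrate represents only 300 µl of original medium. The cells would have to supply roughly 0.8 µg/ml, all already processed. MDA-MB-231 is a weak MMP-2 producer, and even a generous rough allowance of 10 to 50 ng/ml gives only 3 to 15 ng, mostly proenzyme. That could add a faint band, but hardly this one, provided the 72 kDa band isn't heavily saturated.

Next I wonder about spontaneous processing, since the proenzyme is fairly concentrated, at about 350 nM. That would also happen in unconditioned medium and PBS, and the trace there shows how little storage and handling contribute. Five minutes is short, but converting roughly 120 nM in that time is feasible for an efficient protease at nanomolar levels, and concentrating the medium also retains shed vesicles that can carry MT1-MMP. Without an activator, I would expect all three lanes to look much alike.

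I would therefore read the result as showing that something released by these cells promotes conversion of roughly a third of the recombinant proenzyme to the active-sized form. A lane of conditioned medium alone would cheaply document the endogenous contribution, and I expect it to be nearly blank at that exposure. The blot doesn't identify the factor or distinguish direct cleavage from assisted autoprocessing, and a claim about catalytic activity would need a substrate assay, but it is good evidence of activation-type processing.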